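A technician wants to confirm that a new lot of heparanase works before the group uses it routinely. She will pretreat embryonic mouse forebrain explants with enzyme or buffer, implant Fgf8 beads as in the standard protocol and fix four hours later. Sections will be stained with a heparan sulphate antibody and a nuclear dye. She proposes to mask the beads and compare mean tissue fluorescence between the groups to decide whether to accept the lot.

**1. When can masking a bead hide something important?**

It can do so when Fgf8 gradients are being compared across treatments. In embryonic mouse forebrain pretreated with heparanase, the bead's Fgf8 signal sinks to around half over four hours, although it persists in untreated tissue. A weak gradient then mixes source and tissue effects, so such work calls for bead measurements and early sampling.

**2. Does that concern apply to her test?**

It does not. Her antibody detects heparan sulphate, and she is asking whether a digestion performed before implantation removed it. No Fgf8 gradient is being interpreted, so the amount left in the bead doesn't enter her conclusion. Extra fixation times and bead readings would not help her judge the lot.

**3. What should she do?**

She should stain both groups together, image them at the same unsaturated exposure and mask the beads, which are not tissue. She then compares background-subtracted tissue fluorescence as proposed, and accepts the lot if it shows the loss of heparan sulphate staining that her protocol requires.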